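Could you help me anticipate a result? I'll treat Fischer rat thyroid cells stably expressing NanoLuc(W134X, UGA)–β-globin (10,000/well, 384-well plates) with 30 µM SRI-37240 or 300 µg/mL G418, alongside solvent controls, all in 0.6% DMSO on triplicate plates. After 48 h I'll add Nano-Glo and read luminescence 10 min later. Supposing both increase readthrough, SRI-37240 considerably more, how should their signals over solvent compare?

The UGA at codon 134 truncates NanoLuc before it can form an active enzyme, so light comes essentially from ribosomes that read through the stop. With substrate in excess, the signal tracks how much full-length enzyme has accumulated.

A compound could also brighten the wells by increasing reporter expression, stability or activity, amplifying the basal leak. That matters when deciding whether an unknown hit causes readthrough at all, but you are supposing that both do. Any such boost from SRI-37240 would only widen its lead. Reversing the order would take a large opposing effect, such as substantial cell loss or luciferase inhibition by SRI-37240, and nothing you describe points to one.

Expect both treatments to exceed solvent, with SRI-37240 giving a considerably larger fold increase than G418. The DMSO and read time are matched, so divide each treatment by the solvent mean on its own plate and summarise across the three plates. The ranking should hold, although the fold changes are not absolute readthrough efficiencies.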